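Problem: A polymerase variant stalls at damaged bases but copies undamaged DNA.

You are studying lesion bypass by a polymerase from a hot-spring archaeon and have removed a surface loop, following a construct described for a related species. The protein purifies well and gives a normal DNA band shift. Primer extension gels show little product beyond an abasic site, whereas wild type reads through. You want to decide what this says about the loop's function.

This pattern can arise in two ways. The flexible body of the loop may assist bypass, or the deletion may have taken out an ordered residue at its edge that positions the DNA. Losing one such hinge contact can cripple an enzyme on a difficult substrate while leaving easy synthesis largely intact, so the undamaged control cannot distinguish the causes. Nor can the band shift, because bound DNA is not necessarily aligned for catalysis.

To resolve it, separate the hinge from the body.

1. Inspect both ends of the deleted segment in a DNA-bound structure, using a homolog if necessary. Flag nearby residues that contact DNA. With only an alignment, flag conserved residues at the edges, particularly arginines and lysines.
2. Build a deletion confined to the variable, disordered middle, leaving all flagged residues in place.
3. Build an add-back that differs from your original deletion by the suspect residue alone. Where there is no obvious candidate, move each endpoint inward separately.
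4. Build an alanine mutant for each suspect in the otherwise complete polymerase.
5. Assay these beside wild type and the original deletion on the damaged template. Span roughly a thousandfold in enzyme concentration, and compare the amounts that give equal bypass.

When the middle deletion and add-back are active but the point mutant is weak, report a hinge defect. The body is unnecessary for bypass under those conditions, however severe the original deletion looked.

When deletions that preserve the hinges are still weak, confirm that the proteins are folded. If they are, the body probably plays a part. Substitute its conserved residues in groups, as redundancy can hide the effects of single changes.

How often a boundary residue is responsible is not well established, so let the constructs decide. Run the comparison again before extending the answer to another loop, lesion or species.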